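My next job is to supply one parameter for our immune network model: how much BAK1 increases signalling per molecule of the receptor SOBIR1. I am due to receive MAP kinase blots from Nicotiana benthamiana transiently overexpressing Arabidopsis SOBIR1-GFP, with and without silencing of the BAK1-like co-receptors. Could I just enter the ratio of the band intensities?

These bands arise from receptor quantity and receptor activity together. In this very system, silencing cuts the quantity of SOBIR1, and I can't tell how much of the weaker output that explains. My ratio would credit everything to activity.

I'll request SOBIR1 blots, immunoprecipitated from equal total protein. Given a drop, I'll ask for unsilenced leaves co-expressing interfering BAK1 D416N or wild-type BAK1, with SOBIR1's phosphoprotein stain divided by its total protein stain and its abundance checked again. I'll leave the parameter free until I have responses at comparable receptor levels.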